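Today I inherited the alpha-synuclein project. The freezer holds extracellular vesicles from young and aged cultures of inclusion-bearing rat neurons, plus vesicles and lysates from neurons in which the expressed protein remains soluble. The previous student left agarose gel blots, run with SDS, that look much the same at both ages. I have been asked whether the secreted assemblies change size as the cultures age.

What could those blots have shown me? They report SDS-resistant polymers, but fragile oligomers would have fallen apart and small ones would be poorly separated. I need to fix the assemblies while the vesicles are still intact.

I will match samples for alpha-synuclein in PBS and give them 15 minutes at 37°C in 0.005% fresh glutaraldehyde. Only after quenching with Tris will I add SDS, run a 4–12% gel, and blot its full length. That dose is a starting point for this protein, so I will titrate until oligomers show while the soluble lysate remains monomeric.

Is that lysate enough as a negative control? It is not, because soluble protein inside vesicles can cross-link into a smear, perhaps through crowding. The soluble-only vesicles must go on the same gel. I will also sonicate an aliquot before fixation to see whether the bands survive without confinement.

Then I can compare monomer, discrete oligomer, and larger fractions between ages in independent preparations. I will report relative shifts, since partial linking makes assemblies look smaller.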